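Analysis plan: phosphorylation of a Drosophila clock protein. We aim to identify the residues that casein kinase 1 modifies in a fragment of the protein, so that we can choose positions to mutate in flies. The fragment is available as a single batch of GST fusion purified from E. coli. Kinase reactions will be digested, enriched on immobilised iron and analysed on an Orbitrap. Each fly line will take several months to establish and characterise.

A hasty list of every confident site could commit us to mutating residues that the kinase never touched. Bacterial preparations can produce phosphosites without added enzyme, and search scores reveal nothing about their origin. The extent is inconsistent across laboratories and will be determined for this batch.

The deciding comparison will be four complete reactions against four containing only fragment and ATP. We replicate the control because background surfaces in some runs and vanishes in others. Every tube will receive β-casein before digestion and undergo identical processing, with controls injected first.

For each residue, we will report detection counts across all covering peptides, together with β-casein-normalised areas extracted from all eight runs regardless of identification. A residue qualifies if it recurs with kinase and is missing from controls, or if its increase clearly exceeds replicate variation. Unconfirmed increases remain provisional, and unchanged residues receive no attribution.

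Before making flies, we will compare radiolabelled ATP incorporation into wild-type and alanine-substituted fragments, including fragment-only and kinase-only reactions.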